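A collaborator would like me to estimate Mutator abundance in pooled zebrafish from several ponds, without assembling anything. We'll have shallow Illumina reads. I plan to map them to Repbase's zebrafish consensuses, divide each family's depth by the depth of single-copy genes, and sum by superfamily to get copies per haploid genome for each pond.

Mapped reads inherit library names just as assembly hits do. Since Repbase's purportedly autonomous zebrafish Mutators don't match Mutator transposases, I could turn good depth measurements into a wholly unconfirmed total. Before summing, I'll compare each consensus, translated in six frames, with independent, trusted catalytic domains from Mutator and other superfamilies. Only families matching Mutator best, or clearly tied to a validated family, will contribute. I'll relabel those that plainly belong elsewhere and report the leftover depth separately as unconfirmed. Should every family fail, each pond's Mutator entry will read "none confirmed".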